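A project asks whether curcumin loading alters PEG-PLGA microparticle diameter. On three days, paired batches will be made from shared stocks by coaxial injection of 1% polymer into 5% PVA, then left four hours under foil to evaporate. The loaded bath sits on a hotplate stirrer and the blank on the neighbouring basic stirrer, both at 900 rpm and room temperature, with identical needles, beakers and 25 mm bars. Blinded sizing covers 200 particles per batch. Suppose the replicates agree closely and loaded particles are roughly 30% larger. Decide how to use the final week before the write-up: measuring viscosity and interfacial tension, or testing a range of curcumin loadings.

A 30% increase in diameter means about 2.2 times the volume per particle. At ordinary loadings, curcumin's own mass cannot supply that, and a small molecule is unlikely to change the viscosity of a 1% polymer solution much. It could alter the interface or the porosity, so the effect is possible, but it is large enough to make me ask what else differs between the baths.

Shared stocks rule out preparation differences, matching needles, beakers and bars take care of geometry, and blinded sizing of 200 particles makes measurement bias or sampling noise unlikely. The stirrer, however, goes with the formulation every time. Every loaded batch is made on the hotplate and every blank on the basic unit, so a difference between the machines would reproduce beautifully across all three days.

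Setting both to 900 rpm does not guarantee that the bars turn alike, since speed calibration and magnetic coupling vary between models. If stirring controls droplet breakup, a bar running roughly a fifth slower could account for your whole effect. The plates may also warm differently over four hours, even with the heating off, changing how quickly the droplets harden. Neither is established, but your data could not distinguish them from an effect of curcumin.

Viscosity and interfacial tension measurements would leave that ambiguity in place, and you might spend the week explaining something the drug never did. A loading series on one stirrer would be more informative, but it spreads your remaining batches over several conditions before you know there is an effect to characterize.

I would use the first three days to repeat the paired batches with the stirrers swapped and everything else unchanged. If the loaded particles remain similarly larger, attribute the difference to curcumin and spend the remaining time on a short loading series on one stirrer. If the larger size follows the hotplate, write it up as an equipment effect. If the gap only narrows, use both arrangements together to estimate the curcumin contribution, and report that figure.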